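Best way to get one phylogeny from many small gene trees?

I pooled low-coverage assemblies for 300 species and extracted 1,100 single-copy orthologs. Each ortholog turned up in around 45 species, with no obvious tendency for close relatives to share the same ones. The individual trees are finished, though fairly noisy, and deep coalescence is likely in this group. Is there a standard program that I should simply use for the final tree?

The standard recommendation is hybrid weighted ASTRAL, but 45 out of 300 means 85% missing per gene, and that changes my answer. Its lead over unweighted ASTRAL-III at moderate missingness can turn into a deficit on data like yours. Noise alone is no reason to weight.

Run three programs on your untouched gene trees: Asteroid, unweighted ASTER and ASTRAL-III. Asteroid tends to do best among them, but list the clades they dispute. Be careful about additional trimming. Below about 30 species per gene, your matrix is over 90% empty, and ASTRAL-III can deteriorate sharply. Expanding its search with the splits from Asteroid largely repairs that.

For readers with other datasets, choose weighted ASTRAL when random gaps are at most about 60%, and compare it with ASTRAL-III between 60% and 80%. When genes occur only within certain clades, favor support-weighted ASTRID.

None of these boundaries is firmly established, and more genes or newer software might move them. To check, simulate from a plausible phylogeny, delete sequences to match your matrix, rebuild the gene trees, and compare Robinson–Foulds errors.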